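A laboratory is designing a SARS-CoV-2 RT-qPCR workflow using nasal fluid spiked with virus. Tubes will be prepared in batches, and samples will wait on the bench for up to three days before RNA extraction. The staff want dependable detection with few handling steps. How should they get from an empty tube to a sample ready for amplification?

**1. What goes into the tube first, and why?**

Add 1 mL of water containing 0.4 mg/mL proteinase K. The dilute enzyme remains active in water for at least 19 days at room temperature, so batch filling is practical. Adding it on arrival might preserve RNA equally well, but requires opening an unheated specimen.

**2. Does the wait cost signal?**

No. In proteinase K water, viral RNA in spiked nasal fluid is stable for three days at room temperature, as measured after QIAamp Viral RNA extraction. Whether an aged enzyme solution preserves RNA as well is unsettled.

**3. What must happen before the cap comes off?**

Under appropriate containment, the tube gets 30 minutes at 37°C for digestion and 30 minutes at 75°C. This leaves cultured SARS-CoV-2 with no detectable infectivity, but tubes containing nasal fluid count as infectious until inactivation is confirmed locally. The laboratory should therefore heat every tube by day three, open it under containment, and extract 140 μL into a 40 μL eluate.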